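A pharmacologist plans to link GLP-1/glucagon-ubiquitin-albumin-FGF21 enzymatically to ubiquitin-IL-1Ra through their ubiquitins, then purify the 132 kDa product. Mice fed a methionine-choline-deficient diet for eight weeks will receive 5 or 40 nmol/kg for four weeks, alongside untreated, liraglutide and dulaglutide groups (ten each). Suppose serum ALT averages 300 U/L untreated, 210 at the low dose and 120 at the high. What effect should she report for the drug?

Let's start with the arithmetic: ALT falls by 90 U/L at the low dose and 180 at the high. Now we imagine that our conclusion proved wrong despite good controls, and work backwards.

Could the molecule have come apart after purification? Deubiquitinases can cleave ubiquitin linkages, and a clean 132 kDa band tells us nothing about survival in a mouse. Those enzymes are mainly intracellular, though, and any leaking from injured liver are diluted into plasma, which poorly suits these mostly cysteine-dependent proteases. Extensive cleavage seems unlikely. Even if it happened, it would change which species we credit, while the effect of administering the drug would stand.

Could ALT have fallen simply because the mice ate less? GLP-1 activity suppresses appetite, and these animals are already losing weight. But eating less does not restore methionine or choline, and reduced intake would have to account for a large fall to be the whole explanation. Liraglutide and dulaglutide give us a useful comparison, alongside food and weight records. Any contribution would bear on mechanism, and the ALT reduction would remain real.

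So we take the result as it stands. She should report a dose-dependent reduction in serum ALT of 30% at 5 nmol/kg and 60% at 40 nmol/kg relative to untreated mice, consistent with less hepatocellular injury in this model. At 120 U/L, ALT remains above the usual healthy range. Claims about fibrosis need histology, and claims of superiority need the liraglutide and dulaglutide values.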